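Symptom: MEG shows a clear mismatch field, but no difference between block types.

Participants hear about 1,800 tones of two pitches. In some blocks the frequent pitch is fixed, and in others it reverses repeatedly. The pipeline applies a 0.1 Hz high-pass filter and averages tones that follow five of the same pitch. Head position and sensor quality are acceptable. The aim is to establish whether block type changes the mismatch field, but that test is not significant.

Likely cause: The selection may leave only 50 to 60 epochs per tone type and block type. The block effect is smaller than the mismatch field and has about twice its measurement error, so a clear field does not validate the null result.

Remedy:

1. Leave preprocessing unchanged and relabel. Accept every pitch change after at least two identical tones as a deviant, and use each run's third tone as a standard.
2. Recount the four cells. With an 85:15 ratio, expect nearly twice the epochs and almost 30% less error.
3. Compare estimates and confidence intervals under both rules. A similar estimate with a wider interval under five points to low power.
4. Match preceding run lengths across block types to check for simple repetition effects.

Report the relabelling as post hoc, and prespecify it next time. Stronger high-pass filtering can also reduce noise, but it may distort the waveform. Support for this remedy comes from one EEG paradigm, so use step 3 to check it in your MEG data.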